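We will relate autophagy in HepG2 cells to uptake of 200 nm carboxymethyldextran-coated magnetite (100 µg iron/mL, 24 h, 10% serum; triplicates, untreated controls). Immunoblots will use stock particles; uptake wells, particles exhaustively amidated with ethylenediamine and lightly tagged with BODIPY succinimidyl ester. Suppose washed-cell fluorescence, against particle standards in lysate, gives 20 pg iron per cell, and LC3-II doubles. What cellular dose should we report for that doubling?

I picture what a HepG2 cell meets in each well. In the immunoblot well, it encounters negatively charged carboxymethyldextran particles, which adsorb some serum protein, adhere fairly weakly to the membrane and enter gradually over 24 hours.

In the uptake well, I first wonder about BODIPY, since a hydrophobic dye could alter adhesion or aggregation. It would need substantial surface coverage to do much to a 200 nm particle, so light tagging is probably a minor change.

The step before tagging matters much more. Exhaustive amidation replaces the carboxylates with groups ending in amines, and light labelling leaves most of those free to protonate. This cell therefore receives particles that start out positively charged. Within minutes they collect a different protein corona, and they may aggregate and settle faster. Serum can mask the positive charge, but it does not make the two surfaces equivalent. Hour after hour, I would expect this cell to bind and internalize more iron, plausibly severalfold more as a rough estimate, and to retain more on its surface during washing. Standards in lysate convert fluorescence into iron, but they cannot correct for the cells having received a different material.

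I would not report 20 pg per cell as the dose that doubled LC3-II. It describes cell-associated iron for the aminated particles and probably overestimates the stock particle dose, which these data cannot supply. For now, I would report that LC3-II doubled after exposure to stock particles at 100 µg iron/mL for 24 hours in 10% serum. To obtain the cellular dose, I would treat parallel wells with those same stock particles, wash and count the cells, and measure iron by ICP-MS or ferrozine assay after complete acid digestion, subtracting untreated cells and calling the result cell-associated iron.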